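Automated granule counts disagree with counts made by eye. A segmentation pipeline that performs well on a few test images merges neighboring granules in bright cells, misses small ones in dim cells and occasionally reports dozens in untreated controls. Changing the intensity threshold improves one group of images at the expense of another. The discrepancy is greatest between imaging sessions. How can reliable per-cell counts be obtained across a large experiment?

Replace the global intensity threshold with spot detection based on local contrast, then validate it across sessions. A single cutoff cannot cope with differences in expression and illumination.

- Correct raw images for camera offset and uneven illumination, and exclude saturated or defocused cells. Segment cells separately, for example with Cellpose.
- Detect granules with a Laplacian of Gaussian filter at two or three scales spanning their sizes. Use the peaks as watershed seeds to split neighbors.
- Require each spot to exceed both local noise and surrounding cytoplasm, starting around five noise standard deviations and 1.3 times background. Avoid per-cell Otsu thresholds or min-max scaling, which turn noise into granules in empty cells and may explain your controls.
- Have two people annotate about 100 to 200 cells blind, covering all sessions, treatments and brightness levels. Tune on half and test on the rest, aiming to match their agreement with each other.

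Then freeze the settings. Keep acquisition identical, include untreated and positive controls in every session, and plot counts against cell brightness to expose remaining bias. Treat independent experiments as your replicates.

If errors persist, train an ilastik classifier on images from every session, including negative controls. Where granules cannot be resolved even by eye, report the fraction of cellular fluorescence in granules, which is much less sensitive to merging.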